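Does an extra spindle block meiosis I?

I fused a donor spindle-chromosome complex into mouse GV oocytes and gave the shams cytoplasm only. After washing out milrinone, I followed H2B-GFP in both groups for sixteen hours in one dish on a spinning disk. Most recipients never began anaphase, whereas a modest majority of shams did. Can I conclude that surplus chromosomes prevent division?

That conclusion could mistake sensitivity to filming for an inability to divide. The transfer may make oocytes more fragile under imaging, which sharing a dish cannot control for, and even your shams seem to be struggling.

Split recipients and shams from each batch between filming and the incubator, keeping reporter and handling the same. Score polar bodies simultaneously in all four groups and verify segregation with spreads. Compare the sham-minus-recipient gap under the two conditions, with confidence intervals. Only the gap remaining without filming belongs to the transfer alone. Until then, write "less anaphase entry under live imaging."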